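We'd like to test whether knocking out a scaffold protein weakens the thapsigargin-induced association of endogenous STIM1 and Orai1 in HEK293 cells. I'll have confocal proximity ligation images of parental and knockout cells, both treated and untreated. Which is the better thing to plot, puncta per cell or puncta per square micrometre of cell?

Both rely on counting, and emptying the stores can enlarge these puncta without detectably adding any. Either plot could therefore hide the response you want to compare. Counts do rise in some labs, and the disagreement is unexplained.

First stain untreated parental cells, treated parental cells and single-antibody controls together, ideally in three independent experiments, with equal amplification and unsaturated imaging. Measure number, intensity and mean punctum area (total area divided by number) per cell. Commit to whichever most reproducibly detects treatment before examining the knockout, and report all three.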